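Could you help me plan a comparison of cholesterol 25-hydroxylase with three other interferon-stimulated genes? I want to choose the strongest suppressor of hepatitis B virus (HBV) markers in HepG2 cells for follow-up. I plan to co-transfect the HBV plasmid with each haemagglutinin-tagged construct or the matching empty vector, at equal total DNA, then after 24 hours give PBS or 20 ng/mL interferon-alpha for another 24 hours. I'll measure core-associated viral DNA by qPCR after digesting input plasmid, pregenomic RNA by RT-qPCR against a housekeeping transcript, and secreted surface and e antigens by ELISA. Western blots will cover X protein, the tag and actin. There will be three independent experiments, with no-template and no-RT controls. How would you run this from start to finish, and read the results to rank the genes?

Every viral marker here reflects how many cells received the HBV plasmid, how well those cells express it, and any antiviral action. Cell damage could therefore imitate suppression, but a severalfold fall would require losing or disabling most producing cells. A day of interferon-alpha at 20 ng/mL is unlikely to do that to HepG2, and transfection stress is shared with the empty vector. Construct-specific toxicity is also unlikely to be that severe within 48 hours, although actin and housekeeping RNA would miss damage confined to transfected cells. A little co-transfected secreted luciferase plasmid checks this and delivery together.

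Residual plasmid could instead hide suppression by adding a constant qPCR background. The planned digestion and no-RT controls largely address this, and a plasmid-spiked lysate from untransfected cells will confirm complete digestion.

In practice, seed cells evenly and transfect all five conditions from one HBV and reporter master mix. At 24 hours, wash and add fresh medium containing PBS or interferon. At 48 hours, collect medium for ELISAs and luciferase, and use parallel wells for viability, DNase-treated RNA, Western blots and core DNA. For core DNA, lyse gently, remove nuclei, digest with nuclease, then stop digestion before opening capsids with proteinase K. Express each marker relative to empty vector within the same treatment and experiment.

The plan should give a usable ranking. An inactive gene will show its tag while leaving markers near control, whereas a nonspecific one will lower the reporter alongside them. Rank primarily on core DNA in the PBS arm, with RNA and antigens as support, and use the interferon arm to assess added benefit. Falling RNA and antigens suggest action on transcription or RNA stability, while falling DNA alone suggests a later step. Choose the strongest consistent suppressor that spares viability and reporter, remembering that poorly expressed genes may be underrated and that transfection bypasses viral entry.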